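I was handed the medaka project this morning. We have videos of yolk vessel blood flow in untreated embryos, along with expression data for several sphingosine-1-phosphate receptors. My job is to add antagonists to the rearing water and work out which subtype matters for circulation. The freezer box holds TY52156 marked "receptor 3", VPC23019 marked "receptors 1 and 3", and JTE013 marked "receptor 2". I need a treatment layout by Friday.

Those markings describe mammalian receptors, and they already mislead in zebrafish. There, TY52156 selectively blocks S1pr1 at 100 µM, VPC23019 seems to block four receptors at 50 µM, and 50 µM JTE013 leaves S1pr2 overexpression unrescued. That evidence is thin, and I cannot transfer it to medaka either.

I will inject each medaka receptor's mRNA separately at the one-cell stage, establish scorable phenotypes, and test every drug against vehicle in every group. I want a drug and dose that reduce the affected fraction for just one receptor. Then I will check my circulation result by knockout.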